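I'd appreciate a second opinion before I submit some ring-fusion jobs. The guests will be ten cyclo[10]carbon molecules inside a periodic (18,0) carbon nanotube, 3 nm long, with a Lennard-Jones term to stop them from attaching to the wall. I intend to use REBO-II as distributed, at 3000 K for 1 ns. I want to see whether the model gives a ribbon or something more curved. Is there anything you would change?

Your parameters can stay as they are. The similar-looking case that needs a change is the fusion of cyclic hydrocarbons, where bound hydrogen keeps the rings from joining completely. There, one nudges the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹, taking care because a little extra can bring clumps or cages. Cyclo[10]carbon is pure carbon, however, and a periodic tube has no hydrogen-capped ends. That exponent has nothing to act on in your cell.

Here is how I would run the jobs.

1. Make three independent packings of the ten rings, avoiding overlapping atoms. Your loading comes to about 33 guest carbons per nanometer, and separate starts will show how much the outcome depends on the initial arrangement.

2. Minimize each packing with the distributed potential and your wall interaction, so that close contacts do not cause large forces in the first steps.

3. Run each for 1 ns at 3000 K, saving frames regularly. I would not go hotter, as experience is that the tube loses stability.

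4. Identify the connected guest fragments and count their hexagons, including bonds that cross the periodic boundary. This tells you how far a graphitic network has developed.

5. Find the best-fit plane through the guest atoms and take their mean absolute distance from it. Both ribbons and cages contain hexagons, so this measurement is what answers your question about curvature.

6. Inspect the final frames and report both scores for every packing. Pure carbon can make a flat ribbon with defects. If yours curls or closes instead, record that as the model's result, since no C–H adjustment could alter it.

Go ahead and submit with standard REBO-II.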